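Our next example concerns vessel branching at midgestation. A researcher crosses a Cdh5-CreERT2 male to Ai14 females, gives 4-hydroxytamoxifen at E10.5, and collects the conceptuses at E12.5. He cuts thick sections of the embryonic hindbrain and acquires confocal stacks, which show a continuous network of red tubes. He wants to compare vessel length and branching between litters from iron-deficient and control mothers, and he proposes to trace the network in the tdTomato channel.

Can he treat those tubes as the embryo's vessels? With this driver and schedule, that reading goes wrong in the placental labyrinth. There, sinusoidal giant cells and the first syncytiotrophoblast layer are labeled, so maternal blood spaces acquire red borders too. His sections, however, come from hindbrain, which contains neither trophoblast nor maternal blood spaces. The red tubes are embryonic vessels, and he can proceed as planned.

He should choose matching anatomical regions, keep the imaging settings constant, and analyze the stacks blind to diet. He segments the tubes, reduces them to centerlines, and divides total length and branch number by the tissue volume sampled. As in any such tracing, he leaves out isolated red cells, since blood progeny of endothelium can carry the label. A routine endothelial counterstain on a few sections from each group will show whether recombination is similarly complete. He then compares the diets with the litter as the experimental unit, because it was the mother who received the diet.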